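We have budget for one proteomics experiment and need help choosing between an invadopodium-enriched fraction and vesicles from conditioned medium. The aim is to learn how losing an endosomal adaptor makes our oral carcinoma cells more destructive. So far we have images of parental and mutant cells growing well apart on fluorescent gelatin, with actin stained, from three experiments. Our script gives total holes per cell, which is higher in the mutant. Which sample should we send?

A quick choice from total holes could send the wrong fraction, because that number can hide a large rise in degradation by secreted, vesicle-borne protease.

Mask the cells using actin. At matched density and time, compare inside holes per degrading cell and, separately, outside holes per cell-free area, checked against an unseeded coverslip. A mainly inside increase favours invadopodia. If the increase is mainly outside, track both lines on the same gelatin, since moving cells leave footprints. If the mutant is no faster, vesicles become the better candidate, but confirm protease in the vesicle pellet before paying.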